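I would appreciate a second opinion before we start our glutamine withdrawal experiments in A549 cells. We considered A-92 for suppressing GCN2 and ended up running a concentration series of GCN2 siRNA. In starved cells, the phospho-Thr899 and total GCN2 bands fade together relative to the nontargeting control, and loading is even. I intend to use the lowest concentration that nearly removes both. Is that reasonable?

Total GCN2 is disappearing along with Thr899, so your fading signal reflects loss of the enzyme. Use that siRNA concentration, with your nontargeting control and a second independent siRNA as usual.

The concern with Thr899 belongs to A-92, which can block eIF2α phosphorylation while autophosphorylation persists, inviting overdosing. That drug is best used at the lowest dose that prevents induced Ser51 phosphorylation without increasing it in fed cells. Not every lab sees this, so check against your knockdown if you ever use it. Your current plan needs no change.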